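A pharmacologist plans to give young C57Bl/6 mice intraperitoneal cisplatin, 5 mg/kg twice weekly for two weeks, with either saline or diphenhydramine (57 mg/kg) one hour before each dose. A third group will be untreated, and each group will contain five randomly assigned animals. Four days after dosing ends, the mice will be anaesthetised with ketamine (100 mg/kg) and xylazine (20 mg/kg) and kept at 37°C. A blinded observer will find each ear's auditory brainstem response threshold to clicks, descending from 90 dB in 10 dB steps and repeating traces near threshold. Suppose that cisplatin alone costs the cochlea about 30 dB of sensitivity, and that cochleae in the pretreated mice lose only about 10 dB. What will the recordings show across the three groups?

An auditory brainstem response threshold depends on both the cochlea and the pathway carrying its signal, so a centrally acting sedative could in principle distort the comparison. To matter, diphenhydramine would have to shift thresholds by about 10 dB or more, four days after the last dose. Its half-life in mice is a few hours at most, so essentially none should remain. These early responses also resist sedation, which is why they can be recorded under ketamine and xylazine. A drug-induced threshold artefact is therefore unlikely.

The stimulus and measuring range also deserve a check. Clicks can underrepresent damage confined to the extreme high-frequency base, where cisplatin injury begins, but the supposed loss is one of general cochlear sensitivity and should register. Young C57Bl/6 mice have click thresholds of roughly 30 to 40 dB SPL, so a 30 dB loss remains well below the 90 dB limit. Steps of 10 dB are coarse for an individual ear but adequate for a 20 dB difference between groups.

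A separate practical concern is that 57 mg/kg of intraperitoneal diphenhydramine approaches the range that can cause convulsions and death in mice. Tolerability should be confirmed beforehand, although this does not alter how a given cochlear loss appears in the recordings.

The recordings should thus follow the cochlear changes. Untreated mice will have the lowest thresholds, mice given saline and cisplatin will be about 30 dB higher, and pretreated mice will be about 10 dB higher than untreated mice. With an illustrative baseline of 30 dB, the groups would read about 30, 60 and 40 dB respectively. The roughly 20 dB of protection should be apparent, while the residual 10 dB loss, being only one step, may be hard to distinguish from normal.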